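A well of host cells can show no clear patches after seven days and still hold living Toxoplasma. Parasites with faulty mitochondrial DNA repair can survive atovaquone while growing too slowly to clear a visible patch. Counting at about twelve days reveals survivors that the standard endpoint misses.

Morpholinos, synthetic molecules that alter RNA splicing, can act within days in flat cultures but build their effect over weeks in lab-grown retina, possibly through slow entry and RNA turnover. Early sampling tempts researchers to increase the dose to toxic levels.

In each case, an inherited endpoint turns "not yet" into "never".

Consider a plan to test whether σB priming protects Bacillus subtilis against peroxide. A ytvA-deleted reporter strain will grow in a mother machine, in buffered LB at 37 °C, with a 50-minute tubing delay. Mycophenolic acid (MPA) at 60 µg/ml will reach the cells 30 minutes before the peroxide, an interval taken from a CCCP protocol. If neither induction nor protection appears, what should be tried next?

This interval is also inherited from a different treatment, and cannot distinguish delay from failure. The dim cells correspond to the apparently empty well, and adding more MPA would repeat the morpholino error. Protection would be dismissed in cells that had barely begun priming.

Energy stressors have their own timetables. CCCP at 40 µM induces transiently, with a half-maximal time near 20 minutes. This MPA dose needs about 190 minutes, and its signal is sustained.

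Keep the dose, therefore, and locate the plateau in a peroxide-free pilot of at least 10 hours. If seven hours proves suitable, switch the pumps at −50 and +370 minutes, for arrivals at 0 and +420. Score the frames from +360 to +410, confirming that the mean trace is flat across them.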